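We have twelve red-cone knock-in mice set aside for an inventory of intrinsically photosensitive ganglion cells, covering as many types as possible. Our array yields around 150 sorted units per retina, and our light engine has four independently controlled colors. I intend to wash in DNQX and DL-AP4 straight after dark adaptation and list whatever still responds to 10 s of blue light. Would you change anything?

Hold off on the drugs. Alone, that screen may find only a third of your candidates, probably mainly M1, as weaker cells seem to need synaptic drive.

Begin by alternating melanopsin-high and melanopsin-low spectra, ten 10 s steps each, matched for both cone opsins and both saturating rods. Select units whose late firing favors the high spectrum (p < 0.0025) without a comparable onset difference. Then run your screen and merge the two lists, expecting little overlap.

Not every lab sees this pattern, so measure false positives in melanopsin knockouts yourself.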